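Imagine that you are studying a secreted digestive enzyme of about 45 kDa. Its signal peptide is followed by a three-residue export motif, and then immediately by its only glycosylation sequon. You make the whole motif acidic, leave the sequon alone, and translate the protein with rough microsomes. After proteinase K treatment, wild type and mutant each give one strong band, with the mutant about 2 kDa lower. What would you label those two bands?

You might call both glycosylated, since both have the sequon. But acidic residues in that gap can prevent glycosylation while sparing cleavage, and wild type can get its sugar even with a receptor binding next door. Labs disagree and mutants differ, so test yours.

Change the acceptor asparagine to glutamine in both proteins, and run all four protected products on a long gel. If your mutant matches both standards, below wild type, label it cleaved but unglycosylated. Then add Endo H. Wild type should fall to meet it. If the mutant also falls, it had a glycan.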